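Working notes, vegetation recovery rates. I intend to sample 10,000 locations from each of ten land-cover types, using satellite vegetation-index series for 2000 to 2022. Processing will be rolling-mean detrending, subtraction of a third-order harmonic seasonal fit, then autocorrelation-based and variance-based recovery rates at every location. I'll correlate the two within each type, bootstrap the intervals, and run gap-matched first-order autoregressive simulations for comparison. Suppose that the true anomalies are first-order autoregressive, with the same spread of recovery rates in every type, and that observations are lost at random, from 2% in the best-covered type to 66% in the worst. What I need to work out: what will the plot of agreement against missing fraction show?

I picture myself as a patch of vegetation, knocked off my seasonal course and relaxing back a little at each step. I recover at the same pace whether or not the satellite sees me. Because observations vanish at random, those that remain are fair samples of my state, and only the record of my recovery gets thinner.

The autocorrelation estimate needs me on two consecutive visits. At 2% loss about 96% of those pairs survive, but at 66% only about 12% do, although 34% of single observations remain. I assume the usual variance-based estimate, which compares my overall variance with the noise left by the autoregressive fit. With a complete record, that makes the two rates almost algebraically identical. With gaps, my variance comes from all surviving observations while the fit comes from the paired subset, so the identity loosens. I must keep the gaps in place, since closing them would treat distant visits as adjacent.

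Could removing my seasons create the trend instead? Three harmonics might miss a sharp green-up, but leftover structure enters both estimates and does little to break their identity. The fit also uses only about seven coefficients, against roughly 180 surviving observations in the worst case if sampling is every 16 days. Its error should be small beside that from having only about 60 pairs. To produce the trend, seasonal misfit would have to be large and track coverage, and nothing supposed here suggests that.

I expect agreement close to one at 2% missing, falling progressively and probably more steeply towards 66%, where some estimates will become undefined. The bootstrap intervals should be narrow, and the gap-matched simulations should follow much the same curve. The decline will reflect missing observations, with no difference in how the vegetation types actually recover.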